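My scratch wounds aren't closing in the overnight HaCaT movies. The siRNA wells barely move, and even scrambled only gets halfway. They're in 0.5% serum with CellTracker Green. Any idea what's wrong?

Most likely 0.5% serum is too lean, as HaCaTs migrate slowly without growth factors. Try 2% serum or 10 ng/ml EGF on a fully confluent sheet. If proliferation matters, give 10 µg/ml mitomycin C for two hours and wash before scratching.

Next I'd suspect CellTracker phototoxicity. Phase contrast every 15 minutes is all you need. Transfection stress also slows cells, so use about 10 nM siRNA and allow 48 hours.

Compare untransfected, scrambled and knockdown cells in both media, with and without dye, keeping a duplicate plate in the incubator for start and end photographs. If even undyed cells close better there, check stage temperature, CO2 and humidity.

Your knockdown effect may well be real, but the siRNA could also make cells more sensitive to imaging, so check that they lag behind scrambled on the unfilmed plate too. Then confirm it with a second siRNA and a viability stain, and compare closure rates, which don't require complete closure.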